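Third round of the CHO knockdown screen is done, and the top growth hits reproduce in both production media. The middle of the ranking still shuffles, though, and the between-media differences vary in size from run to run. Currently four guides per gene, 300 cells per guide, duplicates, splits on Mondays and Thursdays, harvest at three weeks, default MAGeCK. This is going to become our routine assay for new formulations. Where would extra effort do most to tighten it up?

I'd first harvest at matched population doublings, since growth effects accumulate per division and three weeks can mean different amounts of selection in each medium and run. Dividing log2 fold changes by doublings can create false differences, because depletion can lag or plateau. Plot existing runs' fold changes against each other. If slopes track the doubling ratios, that's much of your problem. If the trend bends, judge genes by their departure from a LOESS curve.

Then, in order:

- Seed so cultures stay exponential through the four-day gap, and include a reference medium from one lot in every run.
- Keep 500 to 1,000 cells per guide through splits and PCR, and add a third replicate.
- Compare media directly in MAGeCK MLE, with run as a batch term.

Bank one large transduced pool so every run starts alike. More guides can wait unless those within a gene consistently disagree. The middle will always shuffle because those effects are near zero, so judge reproducibility by effect size.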